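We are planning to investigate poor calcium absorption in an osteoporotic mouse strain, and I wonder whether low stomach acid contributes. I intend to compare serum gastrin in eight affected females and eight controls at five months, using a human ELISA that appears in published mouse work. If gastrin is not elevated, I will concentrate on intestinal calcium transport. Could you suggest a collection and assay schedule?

Before booking the bleeds, arrange about four Kcnq1 knockouts and four age-matched controls. The knockouts secrete no stomach acid and have high fasting gastrin, exactly the pattern you want to detect. Publication alone is weak assurance, since a human kit used earlier on mice has been described as unable to distinguish high-gastrin animals from controls. Such a miss would steer you away from the stomach without good reason.

On the evening before collection, start the same fast for all four groups. Next morning, ice each blood sample immediately, separate serum cold and freeze it at once at −80 °C, keeping backup aliquots.

On assay day, run everyone together, with one knockout serum halved repeatedly until it reaches the normal range. Look for about the expected gap between reference groups and clear steps between dilutions.

If either is missing, disregard a null and submit the backups for a mouse-validated assay, for example a radioimmunoassay. If both are present and your strain shows no elevation, make intestinal transport your next experiment.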